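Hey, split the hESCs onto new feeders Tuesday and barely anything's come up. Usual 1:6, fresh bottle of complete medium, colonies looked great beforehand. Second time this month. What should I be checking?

My first suspect is the new feeders, especially if both failures shared a batch. Check in this order:

1. Look for sparse or peeling feeders. Replate a proven batch on gelatin a day ahead, around 20,000 to 30,000 viable cells/cm² for MEFs.
2. Check the medium's recipe and lots, particularly the serum replacement, and add fresh bFGF.
3. Consider whether clumps were too small or overdigested. Aim for 50 to 100 cells each.

Few attached clumps the next morning suggests feeders or handling, while attachment followed by fading suggests medium. Next split, compare proven and new feeders in proven and new medium, at 1:3 with 10 µM Y-27632 overnight. Keep feeding Tuesday's plates for another week, since stragglers often appear, and thaw a backup if you're running low.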